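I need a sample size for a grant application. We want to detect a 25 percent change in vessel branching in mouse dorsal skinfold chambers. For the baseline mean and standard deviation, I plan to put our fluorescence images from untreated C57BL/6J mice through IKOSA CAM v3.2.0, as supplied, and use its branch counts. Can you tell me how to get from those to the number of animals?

Get your baseline from hand counts first. On these images, the tool reports up to about ten times as many branches as a person, even when lengths and overlays look right, probably because it meshes thick vessels and duplicates junctions. Dividing by ten will not rescue the estimates. Inspect the widest vessels first, fix your capillary rule, and have the study's one rater trace, skeletonize and count junctions. Average the fields within each mouse, then run your power calculation on the mean and standard deviation of those per-mouse values.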